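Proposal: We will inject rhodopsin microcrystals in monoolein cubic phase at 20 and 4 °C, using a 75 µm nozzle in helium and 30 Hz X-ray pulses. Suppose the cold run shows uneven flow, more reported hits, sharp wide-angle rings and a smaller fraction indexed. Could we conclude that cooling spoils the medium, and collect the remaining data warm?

Review: Changing the temperature of a free stream can change its thickness, and hence how many particles each shot meets. In lipid that remains cubic, cooling can produce a wider, lumpier stream, probably by stiffening it. More hits with poorer indexing may then conceal a gain in usable frames.

That interpretation requires the matrix to keep its fluid chains, however. Monoolein can crystallize below about 17 °C, and fluid chains give a diffuse band near 4.6 Å. Sharp rings indicate crystalline lipid or ice, either of which can trigger false hits. The proposed conclusion would be sound, and the authors should go ahead with collection at 20 °C.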